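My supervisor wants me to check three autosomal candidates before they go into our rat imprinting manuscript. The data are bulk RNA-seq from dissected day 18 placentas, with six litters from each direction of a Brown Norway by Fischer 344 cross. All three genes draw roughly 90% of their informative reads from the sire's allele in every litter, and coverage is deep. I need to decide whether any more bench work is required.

Adhering uterine cells can fake imprinting when a gene favors the mother, and bulk decidua corrects poorly for genes specific to the invasion front. These three favor the father. The dam's cells contribute only her alleles, so they could only have weakened this signal.

I'll score them normally, taking the Brown Norway share when maternally inherited minus its share when paternally inherited. That gives about −0.8, comfortably beyond the absolute cutoff of 0.4. Provided the difference is significant across litters, they go in as paternally expressed imprinted genes without extra localization work.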